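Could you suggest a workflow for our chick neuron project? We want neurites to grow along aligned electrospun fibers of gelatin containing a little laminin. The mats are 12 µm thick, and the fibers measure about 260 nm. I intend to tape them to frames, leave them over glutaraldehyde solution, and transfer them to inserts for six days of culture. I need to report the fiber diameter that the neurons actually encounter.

The most useful change comes before you spin any gelatin: put a thick layer of polyvinylpyrrolidone (PVP) fibers on the collector. Your frames would ease handling, but the damp vapor could still merge the tracks your neurites need. Diluting the glutaraldehyde would risk losing the mats within a day. PVP seems to soak up moisture and spare the gelatin, and it washes out afterward.

Try 10% w/v PVP of 1.3 MDa in ethanol, at 10 kV and 5 mL/h, with the air near 20% relative humidity and 30 °C. Collect roughly 175 µm. Add your blend directly on top, using a calibration of thickness against dispensed volume, and store everything desiccated.

Leave the layers together for crosslinking. Give them 90 minutes at room temperature above 25% glutaraldehyde in a closed vessel in the fume hood. Use the same vessel volume and mat area each time.

Size about 100 fibers by electron microscopy before and after treatment, and look at both sides. Do not be alarmed when the underside has become a film. The PVP normally does that, while the fibers above should remain distinct and no wider.

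Secure the dry stack in the insert with the blend on the seeding side, avoiding bends because the backing is brittle. Any ethanol disinfection must wait until then, as it dissolves PVP. Immerse to remove the backing, quench in 2 M glycine for four hours, rinse twice with buffered saline, and equilibrate in medium. Report your diameters as dry values, since fibers can swell in culture. If you also need stiffness, measure it wet without PVP, because the dry stack can read orders of magnitude too high.

The protection is not firmly established, especially for your blend, so run an unbacked mat alongside. Settle on the shortest exposure that lasts six days.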